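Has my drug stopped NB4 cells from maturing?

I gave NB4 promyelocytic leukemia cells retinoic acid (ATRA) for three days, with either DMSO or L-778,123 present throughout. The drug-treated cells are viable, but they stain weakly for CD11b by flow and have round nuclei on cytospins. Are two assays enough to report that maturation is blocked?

Your prenylation inhibitor was still present at harvest. In HL60 cells, it suppresses surface CD11b and nuclear lobulation while differentiation continues, so both assays can mislead together. That may not hold for NB4, so check. Measure ITGAM, ITGB2 and JAML by RT-qPCR on Day 3. Induction well above untreated and drug-only cultures, resembling ATRA alone, means the program is running. To confirm, wash parallel cultures at 24 hours, restoring ATRA to both arms if the DMSO arm needs it. Look for surface CD11b and respiratory burst, even if nuclei stay round.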